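A fly larva expressing inactive tetanus toxin in its sensory neurons may linger less on a pheromone than a normal larva does. The protein is meant as a harmless control for neuronal silencing, but can weaken behaviour itself, possibly by indirect toxicity. Measured from that lowered baseline, the silenced animal's deficit looks too small.

A mouse allele of Atf4 shows the extreme case. Its inserted DNA should leave the gene working until an enzyme deletes it, but instead disrupts splicing. Controls with two copies already lack the protein, and deletion appears to have no consequence.

In both cases the control has already travelled some or all of the distance that the treatment was expected to cover.

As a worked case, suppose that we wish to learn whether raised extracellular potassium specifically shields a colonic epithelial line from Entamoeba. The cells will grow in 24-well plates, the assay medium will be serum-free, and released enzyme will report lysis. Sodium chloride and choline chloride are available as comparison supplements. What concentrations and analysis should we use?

The comparison supplements correspond to the inactive toxin and the undeleted allele: each is a manipulation presumed harmless. In fact, 50 mM of either can abolish most amoebic killing of intestinal cells, by a mechanism that remains unresolved. Potassium would look scarcely better, and its selectivity would be missed.

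For flies and mice, an unmanipulated group reveals what was hidden. Here it would show that the controls protect, but could not rank salts that both protect almost completely. That takes whole curves.

Prepare KCl, NaCl and choline chloride in twofold steps from about 1.5 to 50 mM added, and potassium sulfate at half these values. Add them immediately before the parasites and read at one hour. Subtract each condition's spontaneous release, discard doses that injure cells alone, and scale to killing without added salt. Fit the half-inhibitory cation concentration (IC50) for each salt, then divide each control's value by KCl's. Ratios reliably above one, with similar IC50s for the two potassium salts, support selectivity even when all four protect at the highest dose.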